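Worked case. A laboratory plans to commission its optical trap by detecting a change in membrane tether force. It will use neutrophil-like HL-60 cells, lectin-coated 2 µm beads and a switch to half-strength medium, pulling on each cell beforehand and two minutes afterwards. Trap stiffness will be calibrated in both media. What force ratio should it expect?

A change in refractive index might bias the trap, but calibrating in both media deals with that.

The test also presumes that a bigger object has a tighter skin. Where skin lies gathered in folds, expansion may cost almost no additional force.

For a round cell, A/A₀ = (V/V₀)^(2/3), so twice the volume demands about 1.6 times the area. A neutrophil has roughly twice its apparent area available. A sound instrument could therefore register nothing and be judged faulty.

The starting prediction is a ratio of about 1.0. Mild swelling can leave tether force in these cells without detectable change, probably because folds release membrane. Experience varies among laboratories, so the ratio should be checked against an isotonic sham, and should not decide whether the trap passes. For commissioning, use Arp2/3 inhibition, which should lower the force, and interpret the swelling result only after the trap has resolved that drop.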